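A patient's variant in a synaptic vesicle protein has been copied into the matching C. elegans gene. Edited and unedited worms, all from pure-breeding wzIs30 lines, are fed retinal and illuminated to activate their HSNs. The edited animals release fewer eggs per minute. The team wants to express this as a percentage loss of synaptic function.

That percentage could mistake malformed neurons for weakened transmission. Homozygous wzIs30 damages developing HSNs in some animals. If a fraction f is affected and loses a proportion L of its normal output S, mean laying is S(1 − fL). Dividing edited by unedited cancels the bracket only when both suffer equally, which nobody has established.

Therefore, minimize f. In each background, mate transgene-homozygous males to otherwise identical transgene-free hermaphrodites and assay their fluorescent, heterozygous daughters. Confirm normal HSN morphology in both genotypes before interpreting the ratio as signaling.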